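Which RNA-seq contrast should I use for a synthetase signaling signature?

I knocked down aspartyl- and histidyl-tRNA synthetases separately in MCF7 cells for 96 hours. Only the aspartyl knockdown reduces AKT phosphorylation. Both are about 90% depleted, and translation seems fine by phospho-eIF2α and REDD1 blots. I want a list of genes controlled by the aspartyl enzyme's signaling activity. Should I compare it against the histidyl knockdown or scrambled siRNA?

Your only evidence for intact translation is two steady-state blots at 96 hours. Both can look normal with synthesis down about 70%, and equally depleted synthetases can differ greatly. Either contrast might therefore capture a response to reduced translation.

Before sequencing, measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell for both knockdowns against scrambled, subtracting a cycloheximide-blocked background. If it falls, add cycloheximide and lactimidomycin arms matched to that deficit for all 96 hours, refreshed daily. Any AKT or gene changes they reproduce could reflect reduced translation, so don't attribute those to a signaling activity.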